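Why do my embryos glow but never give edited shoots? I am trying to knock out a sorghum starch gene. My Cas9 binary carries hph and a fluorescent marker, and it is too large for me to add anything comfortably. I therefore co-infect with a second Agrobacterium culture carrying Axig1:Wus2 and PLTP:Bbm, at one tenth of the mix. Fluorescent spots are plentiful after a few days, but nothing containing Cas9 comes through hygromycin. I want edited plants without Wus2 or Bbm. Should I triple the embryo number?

**Best answer:** Replace your second vector before you dissect any more embryos. You need one in which the strong maize PLTP promoter drives Wus2 as well as Bbm. Having it on Bbm alone does not appear to be enough.

Axig1 is weak and auxin-inducible. It earned its reputation in single vectors, where the cell producing WUS is also the cell that regenerates. The cells you want received only Cas9 and its markers, so they rely on protein from their neighbours, and Axig1 probably supplies too little. Those spots tell you that DNA arrived, but they cannot tell you whether embryo formation was triggered.

Keep your nine-to-one ratio, with both cultures at OD550 0.7, and include each culture alone as a control. Screen regenerants by PCR for Cas9, hph and the morphogenes. Expect to discard some escapes and around a third to a half of the positives for carrying morphogenes, then sequence the target in the rest.

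The promoter explanation is likely but unproven. You can check the swap by splitting one embryo batch between the old and new vectors under identical selection.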